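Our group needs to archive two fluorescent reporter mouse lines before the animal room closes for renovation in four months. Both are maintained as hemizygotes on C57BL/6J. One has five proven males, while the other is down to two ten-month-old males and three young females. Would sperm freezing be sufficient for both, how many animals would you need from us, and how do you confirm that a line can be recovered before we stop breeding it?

Sperm freezing should be sufficient for both, provided each carries a single reporter insertion on standard C57BL/6J. IVF with purchased B6J females gives about half carriers. Embryos are worth the extra animals if you need to preserve several alleles together or the transgene transmits poorly through males. Tell us if either insertion is sex-linked, as that changes which pups inherit it.

We'd normally need two or three genotype-confirmed males per line, ideally proven and three to six months old. Collection is terminal and typically yields 10 to 20 straws per male. For the larger line, send two or three now, separated from females for about a week, and keep the others breeding.

The smaller line is the urgent one. Ten-month-old males often still give usable sperm, but pair both with young females this week, buying B6J females if necessary, and breed any carrier females too. Once pregnancies are confirmed, we'd freeze one male and hold the other until the test results are in. Sons would reach ten to twelve weeks just before closure, giving you one further chance. If neither male has produced a pregnancy within a month, we'd collect from one anyway and consider IVF with fresh sperm.

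To confirm recovery, we'd thaw a straw from each male, check motility and run a test IVF, since B6J sperm can swim well yet fertilize poorly. Development to blastocyst is a useful early result, but I'd ask for embryo transfer and live, genotyped pups for both lines. Allow eight to ten weeks, and check reporter expression in the offspring, because transgenes can silence. The recipients will need housing that is unaffected by the renovation.

Keep breeding until those pups are confirmed, and reserve a few cages elsewhere in case the schedule slips. Please send your genotyping protocols, positive control tissue and a recent health report with the mice, and plan to split the straws between two tanks, preferably at separate sites.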